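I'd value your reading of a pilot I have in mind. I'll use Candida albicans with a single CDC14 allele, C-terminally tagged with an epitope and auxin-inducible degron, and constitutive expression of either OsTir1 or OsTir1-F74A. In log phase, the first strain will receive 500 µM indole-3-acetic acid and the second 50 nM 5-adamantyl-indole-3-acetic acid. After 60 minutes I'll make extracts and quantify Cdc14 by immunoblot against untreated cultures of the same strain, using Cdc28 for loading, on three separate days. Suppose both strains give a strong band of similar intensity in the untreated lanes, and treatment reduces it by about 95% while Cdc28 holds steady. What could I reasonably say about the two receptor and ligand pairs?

My starting point is that auxin degrons were established in budding yeast and animal cells, and rely on the plant receptor being translated correctly, joining the host's SCF ligase and meeting enough ligand. Candida albicans reads CUG mostly as serine and has capable efflux pumps, so I wouldn't take those properties for granted. But a serious failure in any of them would prevent depletion, and losing 95% of Cdc14 in an hour with steady Cdc28 shows that they are adequate here.

I also wonder whether OsTir1 degrades the target without added auxin, since normalizing each strain to its own untreated culture would conceal a lowered starting level. To distort this comparison, that loss would need to be substantial and different between strains. Yet both untreated bands are strong and similar. Because F74A responds poorly to natural auxin and generally has less basal activity, serious leakiness of the ordinary receptor should have made its band weaker. Some shared loss remains possible, and only a tagged strain without a receptor would measure it, but it wouldn't undo the induced depletion.

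Finally, I ask how much one dose and one time can tell me. Both systems may have reached their plateau by 60 minutes, so matching endpoints could hide different rates or different minimum effective doses. That limits the wording of the claim without undermining it.

I would say that both pairs work efficiently in log-phase C. albicans, removing about 95% of tagged Cdc14 within an hour from similar starting levels, and that F74A with 5-adamantyl-indole-3-acetic acid does so at a 10,000-fold lower ligand concentration. That is the ratio of the tested doses, and an exact potency or speed comparison would need a titration and time course. I would take the F74A pair forward because it achieves the same depletion with far less compound.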